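In mildly heated yeast, a protein can form bright spots under the microscope and still be missing from the granules spun out of broken cells. Its attachment probably fails during lysis. Standard granule markers reach the pellet anyway, so the preparation looks sound.

Bacteriologists meet a related problem when they add protease to remove proteins from the outside of cells. If an engineered protein makes the envelope leaky, internal protein is digested too and counted as external, while the usual control survives, possibly because it is sheltered. Both procedures remove more than intended, and a sturdy control hides the fact.

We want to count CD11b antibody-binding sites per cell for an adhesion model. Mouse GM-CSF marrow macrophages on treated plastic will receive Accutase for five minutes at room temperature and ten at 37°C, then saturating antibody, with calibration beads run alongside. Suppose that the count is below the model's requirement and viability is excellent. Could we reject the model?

The count is taken after a digestion, which can reach exposed molecules without harming hardier features of a sample. Accutase stands where lysis and protease stood, CD11b is the vulnerable component, and viability is the reassuring control. The beads never meet the enzyme. The count will be too low, and a correct model could be rejected.

Warm Accutase reduces CD11b staining on these cells, probably by proteolysis, while a short room-temperature treatment keeps it near the enzyme-free level. Repeat the measurement as follows.

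1. Rinse with calcium- and magnesium-free PBS.
2. Add 4 mL of Accutase per 10 cm dish for ten minutes at room temperature, without warming or extending it.
3. Collect loose cells into cold medium with 10% serum, gently scrape the remainder, and pool.
4. Compare live-cell counts of binding sites with those from a dish scraped after 15 minutes in EDTA on ice.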